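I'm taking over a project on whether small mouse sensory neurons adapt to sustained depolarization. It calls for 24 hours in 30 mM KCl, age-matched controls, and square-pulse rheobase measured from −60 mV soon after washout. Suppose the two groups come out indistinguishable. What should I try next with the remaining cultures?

Before changing the treatment, I should ask whether the test is too easy to pass. A forceful trigger can carry an impaired system over the line. In prostate cancer cells on an androgen blocker, harsh stress hides the slower clustering of RNA and protein after receptor knockdown, probably by overriding the receptor's contribution.

My pulses are forceful in their suddenness. They probably open the remaining sodium channels before inactivation sets in, so I could be dismissing real adaptation.

I'll keep the treatment and add ramps, which expose the loss that steps can miss. Each cell will get both, with 1 s ramps growing by 10 pA to at most 1 nA. Ramp failures in cells that still spike to steps count as data, censored at 1 nA. I'll also extend the steps to four times rheobase and look for lost repetitive firing.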